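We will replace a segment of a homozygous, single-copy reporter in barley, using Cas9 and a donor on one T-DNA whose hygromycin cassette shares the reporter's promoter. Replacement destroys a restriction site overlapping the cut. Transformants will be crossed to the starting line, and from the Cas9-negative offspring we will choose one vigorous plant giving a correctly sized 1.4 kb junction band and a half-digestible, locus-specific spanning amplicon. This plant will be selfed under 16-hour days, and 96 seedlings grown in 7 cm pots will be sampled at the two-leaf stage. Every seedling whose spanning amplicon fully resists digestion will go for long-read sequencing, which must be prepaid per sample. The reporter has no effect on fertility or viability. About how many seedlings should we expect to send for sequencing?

A heterozygous parent should give one quarter fully resistant seedlings, provided that the resistant sequence lies at the reporter locus and is transmitted normally.

After cutting, the locus could acquire the intended replacement, or an indel that also destroys the site. The donor could also copy flanking sequence and end up elsewhere, while the shared promoter offers another route to recombination or a misleading junction product. The 1.4 kb band therefore does not prove a clean replacement. However, seedlings are being chosen by digestion, and an indel at the locus would segregate just as a replacement does. This possibility changes what sequencing finds without changing the number sent.

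The cross then supplies one intact allele from the starting line. Without Cas9, the chosen offspring should be neither appreciably mosaic nor subject to further cutting. Its resistant product could come from an ectopic copy alongside two intact alleles, in which case no seedling would fully resist digestion. That would require the copy to carry both spanning primer sites, though, and the amplicon is stated to be locus specific. One intact and one altered allele is much the better reading.

At selfing, a linked rearrangement could distort transmission, but nothing stated points to one, and the reporter itself affects neither fertility nor viability. Day length and pot size should not favour any genotype by the two-leaf stage. In the final PCR, heteroduplexes can make heterozygotes look more than half resistant, but they should still give visible cut fragments. Only a failed digest would be likely to make them appear fully resistant.

Expect about 24 seedlings, with good confidence, and with sampling variation giving a 95% range of roughly 16 to 32. Include a starting-line amplicon in each digest batch so that enzyme failure does not add prepaid samples.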